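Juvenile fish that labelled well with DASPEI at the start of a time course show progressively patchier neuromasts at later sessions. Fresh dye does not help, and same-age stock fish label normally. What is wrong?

The likeliest problem is that the sessions themselves are injuring the hair cells or impairing labelling. Normal labelling in stock fish rules out the dye batch, microscope and age, leaving what the experimental fish have been through or where they live.

- Handling damage is common. Nets, blotting and repositioning scrape superficial neuromasts, typically on the exposed flank or the side the fish lies on. Transfer fish in water and image them submerged in a smooth dish.
- Repeated dye and light exposure is another cause. In sticklebacks, suspect this first, since restaining with DASPEI can itself make labelling unreliable. That doesn't happen everywhere and may not apply to other species, so check with the shams below. Suspect light if the illuminated side is worst. DASPEI accumulates in mitochondria, and strong excitation can injure labelled cells. Try about 0.005% for 10 to 15 minutes, rinse well, and close the shutter between short exposures.
- Anaesthetic may be reducing uptake, which depends on active hair cells. Stain fish awake, then use the lightest effective dose of tricaine, buffered to tank pH.
- Housing matters if these fish are kept apart from stock. Small tanks accumulate ammonia, and traces of copper or aminoglycoside antibiotics kill hair cells. Test the water, review any treatments and inspect the skin for parasites.

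The quickest check is to stain a tankmate that has never been imaged, or a stock fish housed with them for a week, and compare the imaged and unimaged sides of your regular fish. A patchy tankmate points to housing. A normal one points to the procedure, and sham sessions without dye or light, followed by a single staining, will then show whether handling and anaesthesia are enough to cause it.

Meanwhile, rest the affected fish for one to two weeks. Hair cells usually regenerate within days, so recovery from injury is likely. If gaps remain, fix a few fish and stain with phalloidin to distinguish lost bundles from poor uptake.

Treat the later counts as unreliable, since an unlabelled neuromast may still be present. If the shams label normally, or gentler, less frequent sessions still cause losses, use a separate group for each time point and stain each fish once.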